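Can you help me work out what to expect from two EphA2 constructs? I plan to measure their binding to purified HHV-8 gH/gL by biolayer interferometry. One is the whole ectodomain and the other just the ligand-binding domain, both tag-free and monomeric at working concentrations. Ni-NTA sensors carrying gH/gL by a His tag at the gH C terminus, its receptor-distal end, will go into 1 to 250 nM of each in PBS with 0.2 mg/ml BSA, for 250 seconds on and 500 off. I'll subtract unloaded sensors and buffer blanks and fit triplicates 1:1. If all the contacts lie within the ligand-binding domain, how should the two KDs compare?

With all the contacts in the ligand-binding domain, both constructs offer gH/gL the same interface. That domain folds independently, so removing the rest of the ectodomain should change the binding energy very little. The question is whether the sensor could treat the two differently.

Tethering gH/gL could alter its binding or restrict access, and you might get a somewhat different absolute KD with the partners reversed. But both constructs meet the same tethered protein, so any general effect is shared. To distort your comparison, the surface would have to hinder the larger ectodomain selectively by severalfold. Your tag is at the receptor-distal end, which should leave the binding site exposed, so that is unlikely at moderate loading.

Avidity is another possibility, since the whole ectodomain includes regions through which EphA2 self-associates. Neighbouring bound molecules could stabilise each other and slow dissociation. Those contacts are weak in soluble protein, however, and your constructs are monomeric with no dimerising tag. I would expect little effect unless the sensors are very densely loaded.

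Finally, some His-tagged gH/gL may leach during the 500-second dissociation, and that drift would matter more for the smaller signal from the isolated domain. Buffer blanks run on loaded sensors correct for this, while your unloaded sensors account for nonspecific binding. The residual error should be far too small to create a severalfold difference.

I would expect essentially the same KD for both constructs, within roughly twofold. The whole ectodomain should give a larger response at equal occupancy because it has roughly two and a half times the mass, and it may associate slightly more slowly, but the dissociation rates should be similar. Fit a separate maximum response for each construct, and your design should give a fair comparison.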